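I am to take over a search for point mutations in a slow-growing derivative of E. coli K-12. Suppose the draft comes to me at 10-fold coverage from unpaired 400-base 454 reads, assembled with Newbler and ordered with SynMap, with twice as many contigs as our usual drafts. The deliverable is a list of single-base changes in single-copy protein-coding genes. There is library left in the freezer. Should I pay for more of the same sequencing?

My first thought is that extra reads are sometimes wasted on these drafts. That happens when the aim is to raise the tRNA count. This pipeline shows only about half of the reference's tRNA genes at either 10-fold or 50-fold, with nearly all the missing ones belonging to clusters and rRNA operons at contig breaks. Were that the complaint, I would be comparing loci before spending anything.

But my list concerns base changes in single-copy coding genes, and no tRNA total enters into it. What matters is how many reads cover each position. An average of ten leaves some stretches thin or bare, where I could miss a real change or mistake a read error for one. The doubled contig number fits that picture, since contig numbers in this system keep falling until about 20-fold.

More depth will close coverage gaps and firm up the calls. I will sequence the remaining library to at least 20-fold in total, reassemble, and call mutations in the ordinary way, checking the read support for each.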